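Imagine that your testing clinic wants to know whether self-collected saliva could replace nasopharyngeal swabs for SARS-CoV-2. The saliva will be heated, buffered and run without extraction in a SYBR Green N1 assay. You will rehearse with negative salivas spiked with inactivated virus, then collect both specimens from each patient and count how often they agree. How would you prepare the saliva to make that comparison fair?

Resist that final flick of the tube. In spiked saliva, mixing right before transfer makes Cts later and wipes out some positives, so you could blame saliva for your own handling. Give it at least five minutes to settle, and take just the supernatant. Labs disagree on this effect, so use your rehearsal to compare mixed and settled halves of the same salivas, watching for repeatable delays or losses. The gain isn't established in naturally infected saliva, and some swab-positive patients still get missed. Settle every specimen, and swab anyone you still suspect.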